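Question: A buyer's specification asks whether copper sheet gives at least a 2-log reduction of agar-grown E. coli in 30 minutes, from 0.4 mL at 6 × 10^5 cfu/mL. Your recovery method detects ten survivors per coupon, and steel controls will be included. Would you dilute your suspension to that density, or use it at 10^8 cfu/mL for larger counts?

Model answer: The choice concerns cell load on a surface that continually supplies its agent, where crowding may protect less than it would against a single dose. On copper, log reduction can indeed hold roughly steady from 10^5 to 10^9 cfu/mL, probably through replenished ions and contact killing. Laboratories report mixed results, so anyone relying on this must check it across densities.

Here, however, it cannot affect the decision. The buyer defines the result at one density, and extra range would add nothing. Each coupon receives 240,000 cells, so a 2-log kill leaves about 2,400, far above the detection limit. Even blank plates would establish a pass, provided that the controls recover normally.

Dilute to 6 × 10^5 cfu/mL, expose for 30 minutes, and pass the sheet if log10(control count / copper count) is at least 2.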